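Can waiting longer make an experiment less informative? Rat stem cells can supply kidneys to mouse embryos that lack them, but only when rat cells make up much of the body. Such embryos die before birth, probably from faulty hearts, so a late collection suggests that the procedure never works.

In yeast, holding cells partway through meiosis lets certain mutants make good their defective chromosome pairing, probably because the DNA breaks they need continue to accrue. One delay removes successes and the other disguises failures, but both erase an earlier state.

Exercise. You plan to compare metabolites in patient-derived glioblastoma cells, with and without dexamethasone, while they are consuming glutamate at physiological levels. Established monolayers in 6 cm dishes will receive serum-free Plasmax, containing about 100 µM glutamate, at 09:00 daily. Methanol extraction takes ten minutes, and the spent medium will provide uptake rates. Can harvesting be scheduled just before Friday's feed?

Solution. The state of interest has a day in which to vanish. Glutamate may be gone by collection, like the rescued embryos, and slower cultures may catch up, like the mutants. You would profile deprived cells and could overlook a difference in uptake.

These monolayers can consume the available glutamate in about three hours, leaving it near zero from noon until the next feed, 21 hours later. That medium would reveal only the quantity supplied. Results elsewhere vary, so first run a pilot at your own density and volume, sampling at 0, 0.5, 1, 2, 3, 6 and 24 hours with cell-free controls. Derive rates from the early linear portion. Book Friday's harvest provisionally for 09:30, and bring it forward if the pilot shows that much of the glutamate has gone by then.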